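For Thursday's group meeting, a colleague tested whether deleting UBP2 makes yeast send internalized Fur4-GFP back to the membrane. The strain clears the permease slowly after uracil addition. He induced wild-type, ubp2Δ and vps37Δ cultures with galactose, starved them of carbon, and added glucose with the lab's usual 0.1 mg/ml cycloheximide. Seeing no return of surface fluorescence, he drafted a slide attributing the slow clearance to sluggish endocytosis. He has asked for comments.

Repeat the refeeding with cycloheximide left out of half of each culture. At this concentration the drug keeps internalized Fur4 from reappearing even in vps37Δ, which otherwise recycles it well. The experiment would have looked negative whether or not ubp2Δ cells can recycle, so it does not support the slide.

For the repeat, induce for about 90 minutes and then chase in glucose for 20 minutes. This repression is what limits fresh permease. Take a reference measurement of radiolabeled uracil uptake, and starve for about 60 minutes, until the cell outlines fade. Divide each culture between glucose and glucose plus drug. Sample for microscopy and uptake around 3, 10, 30 and 60 minutes, dividing each uptake value by the reference and multiplying by 100.

The assay is working if vps37Δ regains its outline and its activity in glucose alone, but not with the inhibitor. Wild type cannot provide that assurance, because its Fur4 goes on to the vacuole.

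After that control succeeds, cycloheximide becomes a good way to test the claim about endocytosis. Take unstarved wild-type and ubp2Δ cells with Fur4 at the membrane, and give separate portions either 40 µg/ml uracil or cycloheximide. Follow them for up to two hours. For the drug series, put the percentage of starting uptake on a logarithmic axis and compare the slopes over time.

Sluggish internalization would make the mutant's line shallower. The expected pattern for ubp2Δ is instead normal loss in cycloheximide and delayed loss in uracil, which points to extra recycling, plausibly after faulty multivesicular body sorting.

Since those are different triggers, he should also verify normal ubiquitination of surface Fur4 and check that ubp2Δ does not aggravate an ESCRT mutant's 5-fluorouracil sensitivity. The revised slide should allow for a slight internalization defect. It should not claim that recycling needs a newly synthesized protein, because how the drug stops recycling is unknown.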